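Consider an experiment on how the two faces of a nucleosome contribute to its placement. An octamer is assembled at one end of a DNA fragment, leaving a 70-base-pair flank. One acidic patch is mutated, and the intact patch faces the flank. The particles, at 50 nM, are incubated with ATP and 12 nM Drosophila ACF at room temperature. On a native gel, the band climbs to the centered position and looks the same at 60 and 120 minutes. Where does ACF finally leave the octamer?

Two hours cannot settle this. ACF drives the octamer toward its intact patch, through the center and on toward the far end. When nucleosomes outnumber enzyme, that second leg can take overnight to days, so the intermediate looks final. Sample at 0, 1, 4, 16 and 60 minutes and 4, 17, 48 and 90 hours. Alongside, run 125 nM ACF, adding 15- and 30-second points. Accept a destination only when samples several-fold apart in time match each other and the excess-enzyme result. These timings rest on qualitative gels, so check them in a pilot.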